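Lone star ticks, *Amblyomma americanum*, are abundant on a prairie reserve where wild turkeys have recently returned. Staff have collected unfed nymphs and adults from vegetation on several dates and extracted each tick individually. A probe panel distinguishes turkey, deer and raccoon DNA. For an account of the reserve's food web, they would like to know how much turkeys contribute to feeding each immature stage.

Start from what each tick has eaten. A questing nymph has had one meal, as a larva. A questing adult has had two. Ticks digest blood inside midgut cells, where remnants can last through two molts, and an assay can miss either meal. An adult can therefore show its larval host, its nymphal host, both or neither.

It follows that even a single host in an adult must be reported as "larval or nymphal meal, stage unresolved," whatever the signal strength or expected preference. It also follows that two hosts may be two real meals. Keep both when negative controls are clean and cross-hybridization is excluded. More than two in an adult, or more than one in a nymph, calls for investigating contamination or interrupted feeding.

Because template is scarce, assay every extract in triplicate. Count each host once per tick, then divide turkey detections by all host detections, without adjusting for blood DNA content. Call this share of detected meals L in nymphs and A in adults. L estimates the turkey share of larval meals directly.

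Let N be the turkey share of nymphal meals, and f the fraction of adult detections that are larval. With comparable cohorts and detectability, adult detections are a mixture:

A ≈ fL + (1 − f)N.

Rearranging gives:

N ≈ (A − fL)/(1 − f).

The obvious reading, N = A, silently sets f to zero and pulls the nymphal estimate toward the larval one. Yet f could be around a half. Since it is unknown, vary it widely, exclude values giving negative shares, and keep only conclusions that hold throughout. Identifying nymphal hosts outright requires evidence such as nymphs removed from animals.

Finally, compare detection rates and shares across dates. DNA fades after molting, unevenly among hosts, so a seasonal shift need not mean changed feeding.

The evidence comes from limited work on *Ixodes ricinus*, and results elsewhere are mixed. Check carryover in lone star adults reared on two known hosts.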